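A promoter library is meant to reveal how strongly different DNA sequences drive transcription. But it must first be propagated in bacteria, where the strongest variants can disappear, possibly through toxic effects. The colonies offer a believable range with its top missing.

A PCR copy-number assay is similarly persuasive. If one gene copy has a mismatch under a primer, it can go unamplified, leaving an answer exactly one too low. In each case, what fails to be reproduced is mistaken for something that was never there.

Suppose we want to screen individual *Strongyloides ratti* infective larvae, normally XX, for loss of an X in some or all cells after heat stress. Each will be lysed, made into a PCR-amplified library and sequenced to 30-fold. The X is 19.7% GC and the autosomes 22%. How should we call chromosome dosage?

Once more we are looking for absence on the far side of a copying step, where inefficient recovery imitates real loss. Library amplification takes the place of cloning or the primer assay, and the X is what may go missing. We could diagnose chromosome loss in perfectly normal larvae.

Indeed, ordinary XX larvae can show X depth at roughly 68% of autosomal depth, apparently 1.4 copies. The probable reason is weaker amplification of the AT-richer X. This hasn't held uniformly across laboratories, so find out whether it holds in yours.

Sequence several unstressed infective larvae individually, using the same input, polymerase, cycles, platform and filters. Take their mean X:autosome ratio as b. For a stressed larva with ratio R, estimate X copies as 2R/b, and flag loss only when it lies clearly below the control spread across X scaffolds.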